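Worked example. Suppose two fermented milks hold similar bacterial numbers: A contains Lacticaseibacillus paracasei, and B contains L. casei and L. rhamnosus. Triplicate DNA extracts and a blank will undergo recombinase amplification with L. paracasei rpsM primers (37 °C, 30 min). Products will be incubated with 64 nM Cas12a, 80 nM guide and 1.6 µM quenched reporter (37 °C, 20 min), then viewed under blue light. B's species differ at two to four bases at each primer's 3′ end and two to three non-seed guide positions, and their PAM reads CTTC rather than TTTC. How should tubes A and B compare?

I'll follow the DNA from the milk. Extraction leaves some behind in unbroken cells and curd, but similar bacteria in similar products should suffer similar losses, so both extracts should contain plenty of rpsM.

In A, the primers match and generate abundant amplicon. Cas12a recognises TTTC, pairs its guide and cuts the reporter, separating fluorophore from quencher.

Could B's related gene travel the same route? Recombinase amplification tolerates scattered mismatches, but two to four at the 3′ ends of both primers should strongly hinder extension, leaving most of that DNA unamplified. Any product that did form would acquire the primer sequences, yet keep its internal CTTC and guide mismatches. I wouldn't trust either difference alone, since Cas12a can use some C-containing PAMs weakly and tolerates non-seed mismatches. For a visible glow within 20 minutes, though, B would need substantial amplification and then efficient activation despite both defects. That combination seems unlikely, so nearly all its reporter should stay quenched.

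I expect all three A tubes to fluoresce brightly under blue light, and the B tubes to stay dark, looking like the blank.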